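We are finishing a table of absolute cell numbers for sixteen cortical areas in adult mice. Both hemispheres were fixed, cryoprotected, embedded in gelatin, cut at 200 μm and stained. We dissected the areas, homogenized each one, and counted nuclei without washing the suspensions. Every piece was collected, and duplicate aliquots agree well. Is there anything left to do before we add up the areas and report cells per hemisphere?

Multiply each area's count by about 1.4, and label the results as estimates based on a borrowed recovery factor. With processing like yours, the sum can fall roughly 25-30% short of what intact cortex would give. The likely cause is many tiny losses during cutting and handling. Collecting all visible pieces does not exclude these, and matching aliquots show only that your sampling is repeatable.

The factor rests on limited evidence from one laboratory. Present your raw counts alongside the estimates, and allow a range of at least 1.25 to 1.6 times the raw values.

If you can obtain a few more mice, check it yourselves. Put one hemisphere through your full procedure and count the opposite cortex unsectioned, using the same outer borders and white matter trimming. Divide the intact total by the summed areas to get each mouse's factor, and see whether those factors agree.

Scaling assumes that all areas and cell types lose the same proportion. It will leave each area's percentage of the cortex unchanged, and it cannot fix selective loss.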